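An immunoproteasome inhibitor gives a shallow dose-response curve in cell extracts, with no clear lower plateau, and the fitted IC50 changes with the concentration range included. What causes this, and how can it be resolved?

The likeliest cause is that your signal comes from several enzymes with different sensitivities. With a substrate such as LLVY, the inhibitor blocks β5i first and constitutive β5 at higher doses, while other proteases remain active. The overlapping phases look like one shallow curve, and without a defined bottom, the fitted IC50 moves with the range.

I'd run 12 to 16 concentrations in threefold steps down from about 30 µM, with constant DMSO and a fixed 30 to 60 minute preincubation. Include vehicle and 5 to 10 µM epoxomicin controls, and read LLVY and the β5i-preferring Ac-ANW-AMC in parallel. Then work through these possibilities:

- Mixed β5i and β5 activity is indicated if ANW gives a steeper curve with a clear plateau. Use that IC50 for the extract's β5i and measure β5 separately with Ac-WLA-AMC.
- Other proteases are responsible for activity that survives epoxomicin. Subtract that rate before normalizing.
- Time-dependent inhibition shows up as a shift between 15 and 60 minute preincubations. It is expected for covalent inhibitors such as ONX 0914, so standardize and report the time, or measure kinact/KI.
- Binding to extract proteins or depletion of inhibitor is likely if the IC50 falls when you dilute the extract. Use the least protein that gives linear rates.
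- Poor solubility can flatten the high-dose end. Look for turbidity and drop concentrations that precipitate.
- With ONX 0914, β1-β2-β5i intermediate proteasomes can broaden the β5i phase itself, since they can need more inhibitor than immunoproteasomes. Suspect them if activity keeps falling at doses that already block purified immunoproteasome but still spare constitutive proteasome, and check whether immunodepleting β5i removes that component.

Fit initial rates against log concentration, and fix the bottom at zero only if the corrected signal should be fully inhibitable. Use a two-site model only when the data define both phases. A trustworthy IC50 should barely move when you omit the top one or two doses.

If it still drifts, report the concentration giving 50% inhibition as an apparent value for that extract, and establish subunit potency with purified immunoproteasome and constitutive proteasome, or by competition with subunit-selective activity probes.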